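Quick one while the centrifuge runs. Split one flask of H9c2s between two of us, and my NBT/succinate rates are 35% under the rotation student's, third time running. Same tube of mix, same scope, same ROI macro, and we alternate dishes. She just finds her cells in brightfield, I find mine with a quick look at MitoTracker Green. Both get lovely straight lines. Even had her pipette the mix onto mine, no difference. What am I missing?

It's most likely the MitoTracker Green itself. Even routine loading can lower SDH activity, despite thorough washing and an artificial electron carrier in the mix. Less active enzyme still gives a lovely straight line, just a shallower one.

The size of the effect in H9c2s is uncertain, and exciting the dye can add light damage, so check both. Run a stained dish beside a mock-loaded one with the same DMSO and washes. Choose several well-separated fields in brightfield, and give half your usual fluorescence exposure. Add the mix and record them all, or use matched dishes if you can only follow one field.

- If all stained fields are slow compared with mock-loaded cells, it's the dye. Leave it out, and don't assume 20 to 50 nM is safe without testing.
- If only the illuminated fields are slow, it's the light. Find and focus in brightfield from now on. If you need fluorescence, use minimal excitation and one short, fixed exposure, and confirm that this leaves the rate unchanged.
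- If neither matters, suspect the loading washes or your choice of cells. Brightfield favours thicker, more visible cells, which can give more formazan per area. Match your handling, use preset stage positions and analyse every intact cell.

For the next real run, both use her brightfield method on unstained cells. If you need mitochondrial images, sister dishes are safest, since formazan absorbs light and compromises fluorescence taken afterwards. For same-cell measurements, image matrix-targeted GFP first and check rates against unlabelled cells. It can give larger mitochondrial volumes than MitoTracker, so keep to one label. Treat your three earlier runs as probable underestimates, and keep them separate from hers rather than scaling them up by a correction factor.

If you still have a reacted dish, look at it under low power. A pale patch where you were viewing would be a strong sign of light damage.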